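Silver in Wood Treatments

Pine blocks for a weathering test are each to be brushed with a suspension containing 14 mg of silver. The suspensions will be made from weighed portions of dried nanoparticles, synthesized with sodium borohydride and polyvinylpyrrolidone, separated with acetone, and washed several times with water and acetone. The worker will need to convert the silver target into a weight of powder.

Ordinarily one burns off the polymer and calls the remainder silver, but here that overestimates the metal. Particles prepared this way retain sodium borate despite washing, and it survives the furnace. Regard the remainder as a maximum.

Check for the salt by X-ray diffraction, matching low-angle peaks to tincalconite and borax. Whether or not they appear, digest a known mass of powder in nitric acid and determine its silver fraction by atomic absorption spectroscopy. For each block, weigh 14 mg divided by that fraction.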